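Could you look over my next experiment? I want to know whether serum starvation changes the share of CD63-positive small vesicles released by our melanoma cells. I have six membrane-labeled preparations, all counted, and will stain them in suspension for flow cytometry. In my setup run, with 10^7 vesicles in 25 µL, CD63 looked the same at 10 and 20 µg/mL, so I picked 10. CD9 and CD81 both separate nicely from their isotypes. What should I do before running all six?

The usual approach is to titrate at one volume and treat the plateau as saturation, but that plateau can sit far below the attainable percentage. CD63 can read around four times higher in 100 µL than in 25 µL, even when doubling the dose does little. Good CD9 and CD81 staining will not warn you, as both can be indifferent to volume.

Here is my plan.

1. Pool some of your material and test each antibody separately at 2.5, 5, 10 and 20 µg/mL.
2. At every dose, stain 2.5 × 10^6 and 10^7 vesicles in both 25 and 100 µL. Mix for 45 minutes in darkness at room temperature.
3. Remove unbound antibody on a 300 kDa filter and set gates with isotypes of equal concentration.
4. Take the least costly condition whose percentage positive cannot be improved by raising dose, enlarging volume or lowering input. Disregard steady fluorescence intensity.
5. Confirm that choice on starved and fed vesicles, then run all six.

This behavior is documented only narrowly, so let your own grid decide. If CD63 is still climbing at its edge, report that labeling may be incomplete.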